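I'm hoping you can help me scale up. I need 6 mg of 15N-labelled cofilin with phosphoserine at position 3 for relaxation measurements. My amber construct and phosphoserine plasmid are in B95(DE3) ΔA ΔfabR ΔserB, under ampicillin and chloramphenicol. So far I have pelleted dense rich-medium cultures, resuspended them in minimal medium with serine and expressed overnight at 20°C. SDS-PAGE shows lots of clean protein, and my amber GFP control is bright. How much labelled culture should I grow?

Please don't size the culture from that yield. B95 lacks release factor 1, so missed phosphoserine insertions become full-length cofilin with an ordinary residue supplied by a near-cognate tRNA. Your gel and GFP both count such errors as successes. With your present routine, up to about 90% may have no phosphate, and phosphatase inhibitors won't help.

The essential change is to start dilute in complete medium and express warm.

1. Put roughly ten fresh cotransformant colonies in 25 mL of buffered, glucose-rich, non-inducing medium containing ampicillin at 50 µg/mL and chloramphenicol at 14 µg/mL. Leave it shaking overnight at 37°C to reach OD600 3–8.
2. For a pilot, dilute a hundredfold into unlabelled Celtone complete, which covers the serine requirement. Use 100 mL per 500 mL baffled flask at 37°C and 200 rpm, and drop the concentration step.
3. Add 1 mM IPTG at OD600 0.6–0.8. Express at 25, 30 and 37°C, taking samples several hours later and next morning.
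4. Purify each and run it on Phos-tag alongside unphosphorylated cofilin. Divide the shifted signal by the total of both bands.
5. Rank conditions by that fraction before yield. Expect 37°C to give roughly 80–90%, and go cooler only if solubility demands it. That expectation has limited support and may not hold at your site, which is why you need the pilot.
6. Calculate litres as 6 mg divided by (purified mg per litre × phosphorylated fraction × later recovery). Order that entire volume as labelled complete medium and repeat your best condition.
7. Verify the final sample by Phos-tag and mass spectrometry. A species 80 Da lighter suggests dephosphorylation to serine, whereas a residue such as glutamine indicates misreading. Try ion exchange if the unmodified remainder disturbs your measurements.

Should cofilin prove soluble only in the cold, consider a ΔserB host that retains release factor 1. Dense labelling is reasonable there, and termination at position 3 leaves nothing troublesome to remove.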